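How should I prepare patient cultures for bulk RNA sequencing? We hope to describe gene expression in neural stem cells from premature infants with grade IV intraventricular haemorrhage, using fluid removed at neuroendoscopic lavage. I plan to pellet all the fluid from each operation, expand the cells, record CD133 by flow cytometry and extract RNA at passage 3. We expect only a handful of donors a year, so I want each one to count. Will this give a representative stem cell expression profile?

Change the collection before you think about sequencing. Bulk RNA reflects every cell in the dish, so your profile depends on what the culture contains. The bloody cerebrospinal fluid taken before irrigation grows into cultures in which roughly two cells in three are CD133-positive at passage 3. From the lavage, it is roughly one in four. Your pooled pellet would probably be less pure than the first draw, and the mixture could vary with how much each infant was irrigated.

Here is what I would do.

1. Ask the surgeon in advance to fill a dedicated, labelled 50 mL syringe with the first fluid, before any irrigation solution goes in. Grow each donor's sequencing culture from this alone.

2. Centrifuge for 10 minutes at 370 × g and plate the pellet on poly-L-ornithine/laminin.

3. Feed with DMEM/F12 containing 1% N2, 1× B27, 0.1 mM nonessential amino acids, antibiotics, 2 µg/mL heparin, 10 ng/mL LIF and 20 ng/mL each of EGF and FGF. Replace the medium after 24–48 hours.

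4. Reseed at 12,000 cells/cm² at each passage. Plan around a doubling time of about four days.

5. At passage 3, measure CD133 on part of the harvest you will sequence. Stain for CD45, SOX2 and nestin as well. Expect no CD45, and expect most cells to express the other two.

6. If your analysis needs more than about two thirds purity, magnetic CD133 sorting is one option. Treat all donors alike.

Don't top up a small harvest with lavage cells. First-draw cultures keep a similar CD133-positive fraction at passage 7, so you can expand further and harvest everyone at the same later passage. If a donor's fluids arrive already mixed, grow them and record that in the sample sheet. Build your main expression profile from the first-draw cultures.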